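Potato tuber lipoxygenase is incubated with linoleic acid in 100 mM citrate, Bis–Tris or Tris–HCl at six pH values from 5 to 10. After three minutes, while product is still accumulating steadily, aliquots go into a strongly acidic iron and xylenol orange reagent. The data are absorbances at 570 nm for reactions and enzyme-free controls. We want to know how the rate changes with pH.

Hydroperoxide oxidizes ferrous iron, and the resulting ferric iron forms a colored complex with the dye. In the linear range, for buffer and pH condition j,

Aⱼ = Bⱼ + mⱼvⱼt,

where B is the control absorbance, m is the absorbance per unit concentration, v is the rate and t is the reaction time.

Using one reference slope, m₀, gives an apparent rate of

(Aⱼ − Bⱼ)/(m₀t) = vⱼ(mⱼ/m₀).

This is correct only when the slopes are equal, which swamping the buffer with acid does not guarantee. For Tris at pH 10 against a pH 8 reference, mⱼ/m₀ can be about two. Neither averaging nor changing t removes that factor.

Each mⱼ must therefore be measured. Prepare standards and a blank in all six reaction buffers, matching batch and concentration, develop them exactly like the samples, and fit each linear region. Then calculate

vⱼ = (Aⱼ − Bⱼ)/(mⱼt).

The slope also depends on the hydroperoxide, and the twofold estimate rests on limited evidence with cumene hydroperoxide. Use linoleic hydroperoxide standards where possible, and verify a known concentration in each condition.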